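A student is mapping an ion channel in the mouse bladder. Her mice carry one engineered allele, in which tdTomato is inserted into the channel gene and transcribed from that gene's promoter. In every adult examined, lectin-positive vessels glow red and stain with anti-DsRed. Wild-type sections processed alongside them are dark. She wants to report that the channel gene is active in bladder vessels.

Question 1. When can red bladder vessels be unrelated to the gene being mapped?

This can happen when a Flp driver is crossed to Ai65F. That reporter has its own promoter, held in check by a stop cassette, and can make real tdTomato in bladder, tracheal and gut vessels without Flp. The evidence is limited, so one checks the same organs in reporter-only mice before interpreting such vessels.

Question 2. Does that concern apply to her animals?

It does not. Her tdTomato is transcribed from the channel gene's promoter. There is no separate reporter promoter, no stop cassette and no driver to leave out of a cross. Wild-type tissue is the appropriate negative control, and its darkness argues against autofluorescence and nonspecific staining.

Question 3. How should she proceed?

She should read the signal in the usual way, as evidence of gene activity. She can score red vessels among lectin-positive vessels in each mouse, show the wild-type images alongside, and report that the knock-in allele is expressed in bladder vessels.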